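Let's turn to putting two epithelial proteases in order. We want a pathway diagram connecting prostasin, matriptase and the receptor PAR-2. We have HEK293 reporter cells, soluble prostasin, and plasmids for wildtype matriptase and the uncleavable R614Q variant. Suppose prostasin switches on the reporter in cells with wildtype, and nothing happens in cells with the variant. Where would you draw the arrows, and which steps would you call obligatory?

Most of you would draw prostasin cleaving matriptase and call that step obligatory, because blocking it stops the signal. But you have treated an uncleavable enzyme as an inactive one. R614Q still has its catalytic residues, and in these same cells it signals once you coexpress active, membrane-anchored prostasin and HAI-1. Perhaps the zymogen needs its partner in the membrane, or perhaps it needs a sustained supply.

So change the experiment before you draw. In 24-well format, give each well 100 nanograms apiece of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids, 50 of serum response element firefly reporter and 20 of Renilla. With HAI-1 fixed, also run each protease alone, and swap in the catalytically inactive versions, S805A matriptase and S238A prostasin. Those controls sit near background, while R614Q with active prostasin rises modestly.

What does that buy you? The signal needs both catalytic serines, although it doesn't tell us which enzyme cuts PAR-2. Draw the two proteases as jointly required in this assay, and erase "obligatory" from the matriptase cleavage step.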